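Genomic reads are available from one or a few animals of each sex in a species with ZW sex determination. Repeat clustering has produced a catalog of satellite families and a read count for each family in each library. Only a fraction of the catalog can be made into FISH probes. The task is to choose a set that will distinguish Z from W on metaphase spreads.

Spend at most half the probes on sex-biased families, and choose the rest regardless of bias. The reason follows from what the reads count.

A female contributes copies from her autosomes (A), one Z and one W. A male contributes his autosomal copies and two Zs. Abundances normalized to library size therefore give

R ≈ (A_female + Z + W)/(A_male + 2Z).

If the autosomal amounts match, R − 1 = (W − Z)/(A + 2Z). Increasing A erases the bias: with A = 200, Z = 1 and W = 10, R is only 1.04. If W = Z, R is 1 even when the arrays lie on opposite arms.

If the autosomal amounts differ, the female excess is (A_female − A_male) + (W − Z). The first term can reach megabases, so neither the highest ratio nor a large absolute excess proves sex linkage.

Finally, when A and Z are zero, even a small W array yields female reads alone. Rare families can thus be W-exclusive.

These relations lead to the procedure:

1. Calculate R for every family. Retain those with R ≥ 2 or no male reads, even below 0.02% of the genome, despite their noisier counts.
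2. Fill the biased share from these and from families with R < 0.75, starting with the most abundant in each direction.
3. Begin the other share with families found on relatives' sex chromosomes. Add those in a RepeatExplorer supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the suspected pair.
4. Complete it with clearly tandem families, both the most abundant and those around 0.1–0.25% of the genome.
5. Hybridize several animals per sex, ideally including those sequenced. Look for consistent differences in arm, position, site number and intensity, using two-color FISH to orient shared signals.

The split and abundance guides are judgments based on few species, and support for rare families is especially thin. Abundant families may mark every centromere alike, and barely differentiated pairs may have no diagnostic satellite. Hybridization must decide.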